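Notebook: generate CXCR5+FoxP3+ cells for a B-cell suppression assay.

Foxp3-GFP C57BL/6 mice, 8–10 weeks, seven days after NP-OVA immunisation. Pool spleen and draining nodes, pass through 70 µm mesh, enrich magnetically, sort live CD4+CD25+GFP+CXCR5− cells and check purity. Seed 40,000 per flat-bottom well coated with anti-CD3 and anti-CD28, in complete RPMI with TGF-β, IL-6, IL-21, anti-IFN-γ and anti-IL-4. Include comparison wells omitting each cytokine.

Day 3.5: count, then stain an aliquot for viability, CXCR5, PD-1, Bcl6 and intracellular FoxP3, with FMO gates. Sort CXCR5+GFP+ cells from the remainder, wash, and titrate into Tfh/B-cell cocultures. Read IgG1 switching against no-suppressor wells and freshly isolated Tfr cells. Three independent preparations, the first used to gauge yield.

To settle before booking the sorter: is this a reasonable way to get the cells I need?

Starting from committed regulatory cells makes sense to me, because natural Tfr cells arise largely from FoxP3-positive precursors. The culture therefore has to induce CXCR5 while preserving an existing identity. Sorting CXCR5-negative cells and checking purity makes it unlikely that the product would simply be pre-existing Tfr cells carried through.

The cytokines give me some pause. IL-6 and IL-21 can destabilise FoxP3, and TGF-β with IL-6 can favour a Th17 programme. However, TGF-β also supports FoxP3, and I see no firm reason why it must prevent CXCR5 induction under these conditions. The omission wells will show what each cytokine contributes. Cells that lose FoxP3 should mostly be removed by the GFP sort, while intracellular staining will reveal whether lingering GFP overstates their identity. Leaving out IL-2 may limit survival, but adding it could oppose Bcl6 and CXCR5. The culture is short, and the first preparation already tests yield.

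I also wonder whether cultured cells can fairly be compared with fresh Tfr cells. They have just received strong stimulation and could carry cytokines into the coculture, where TGF-β or IL-21 would affect B cells directly. Sorting and washing should remove nearly all soluble carryover. Recent activation may still alter potency, so matching fresh cells would not prove identical lineage or a CXCR5-dependent mechanism. The stated aim, though, is to obtain CXCR5+FoxP3+ cells and test their suppression, and titration against both reference conditions serves that purpose. PD-1 and Bcl6 staining will show how follicular they look, and using a separate aliquot for fixation leaves the assay cells alive.

I would book the sorter and go ahead as planned. I am fairly confident that this is a reasonable route and that the existing checks would expose a failure. I am less sure how many double-positive cells it will deliver, but low yield is a practical risk that the first preparation is already designed to measure.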